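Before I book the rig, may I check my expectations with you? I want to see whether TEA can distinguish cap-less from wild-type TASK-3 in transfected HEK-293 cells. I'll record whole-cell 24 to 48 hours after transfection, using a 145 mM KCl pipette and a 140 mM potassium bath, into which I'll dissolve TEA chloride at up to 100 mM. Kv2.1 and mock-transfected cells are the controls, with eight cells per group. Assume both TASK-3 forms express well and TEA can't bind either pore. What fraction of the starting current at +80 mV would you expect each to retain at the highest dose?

If TEA can't bind either pore, I have no direct block to account for, so I'm left asking what else changes when it goes in. My first thought is osmolality. Adding 100 mM TEA chloride contributes roughly 180 to 200 mOsm/kg, so the cells will probably shrink, and a resulting fall in current could pass for weak block.

How much would that matter? To resemble convincing block, it would have to remove perhaps a third of the current, and to distinguish the constructs it would have to affect them unequally. TASK-3 is not strongly mechanosensitive or volume-regulated in the way TREK channels or TASK-2 are, and I see no good reason why removing its extracellular cap would change that. Shrinkage also concentrates internal potassium until the pipette restores it, which would slightly increase the outward driving force. Because you are adding TEA without replacing potassium, the reversal potential should otherwise stay near zero. I'd therefore expect a modest, shared drift, which a bath with osmotically matched sucrose would reveal.

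I also wonder about the endogenous voltage-gated potassium current in HEK-293 cells, some of which TEA will block at +80 mV. That is typically a few hundred picoamps, against several nanoamps from well-expressed TASK-3, so it should cost roughly 5 to 10 percent at most in good cells. Your mock group will show its size.

So I'd expect both wild-type and cap-less TASK-3 to retain nearly all their starting current at 100 mM, roughly 90 percent or more, with no meaningful difference between them. Kv2.1, which external TEA half-blocks at several millimolar, should fall to roughly 10 percent or less, confirming delivery. Under your assumption TEA won't distinguish the two forms, and I'd book the rig as planned.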